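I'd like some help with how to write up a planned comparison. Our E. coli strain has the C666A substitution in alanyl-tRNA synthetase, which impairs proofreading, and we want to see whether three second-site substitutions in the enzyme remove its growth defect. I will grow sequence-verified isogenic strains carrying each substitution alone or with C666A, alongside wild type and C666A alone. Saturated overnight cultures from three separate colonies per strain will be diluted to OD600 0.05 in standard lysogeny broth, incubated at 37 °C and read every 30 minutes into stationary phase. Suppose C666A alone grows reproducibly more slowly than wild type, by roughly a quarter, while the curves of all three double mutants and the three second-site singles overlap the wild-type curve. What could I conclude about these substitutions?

Optical density growth curves were developed for dispersed bacteria in well-mixed broth. They rely on turbidity tracking biomass similarly across strains, and a suppression test also needs a medium in which the original defect appears. Isogenic E. coli strains in lysogeny broth are very much the intended material.

The main question is whether rich medium could hide a remaining defect. Proofreading by alanyl-tRNA synthetase removes serine and glycine mischarged onto alanine tRNA, so the cost of poor editing depends on their abundance relative to alanine. A partly rescued enzyme might cope in broth yet struggle with excess serine. To undermine this comparison, however, the medium would have to conceal the defect being tested, and C666A alone grows about a quarter more slowly in that same medium. The assay plainly detects it. Sensitivity under a serine challenge is a separate question whose answer would not undo the rescue.

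Mistranslation could also alter cell size and hence light scattering. A constant difference in scattering would not change the exponential growth rate, though, and an optical artefact is very unlikely to place three slow strains on the wild-type curve all the way into stationary phase.

Each substitution can therefore be described as an intragenic suppressor of the C666A growth defect. The verified isogenic backgrounds support sufficiency, and the normal growth of the singles argues against a general growth advantage that merely offsets the defect. Suitable wording would be: "Each of the three second-site substitutions restored growth of the C666A strain to a level indistinguishable from wild type in lysogeny broth at 37 °C, and none detectably affected growth on its own." Doubling times should accompany that statement. A claim that proofreading itself is restored would require a direct measurement of editing or mischarging.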